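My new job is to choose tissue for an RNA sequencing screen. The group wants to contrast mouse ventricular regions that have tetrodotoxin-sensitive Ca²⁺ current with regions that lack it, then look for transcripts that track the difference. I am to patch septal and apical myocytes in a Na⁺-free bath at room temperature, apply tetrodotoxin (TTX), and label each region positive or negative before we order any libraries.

Everything rests on whether I can trust a negative. With Cs⁺ in my pipette, I can't. It runs outward through Na⁺ channels in this bath, and TTX stops that along with Ca²⁺ entry, so subtracting won't separate them. Apex comes out purely outward despite having a real, smaller Ca²⁺ current. We would build the screen around a false absence.

K⁺ escapes the same way. I need impermeant N-methyl-D-glucamine (NMDG⁺), which does uncover the apical current under these conditions.

I'll fill pipettes with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA at pH 7.3. Outside I'll have 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂ and 10 mM each of HEPES and glucose at pH 7.4, titrating both with HCl/Tris base. From −100 mV I'll step across −90 to −25 mV, subtract a repeat in 10 µM TTX, and normalize to capacitance.

Both regions get identical solutions, and I'll ask the group to design the screen around higher versus lower density, as measured with NMDG⁺.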